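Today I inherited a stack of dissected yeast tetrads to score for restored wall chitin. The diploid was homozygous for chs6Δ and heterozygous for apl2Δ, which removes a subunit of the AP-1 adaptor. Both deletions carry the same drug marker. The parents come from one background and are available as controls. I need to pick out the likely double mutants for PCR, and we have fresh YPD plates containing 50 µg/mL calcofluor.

Would these plates miss anything? They can hide weak suppressors, such as AP-3 loss, for which I would use neutral-buffered synthetic complete medium instead of more dye. But only apl2Δ is segregating here, and it restores chitin strongly enough to show on YPD. I will use what we have, spotting dilutions of the segregants and parents with and without calcofluor and reading them after two to three days at 30°C. Each complete tetrad should give two resistant and two sensitive spores, and the sensitive ones go to PCR.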